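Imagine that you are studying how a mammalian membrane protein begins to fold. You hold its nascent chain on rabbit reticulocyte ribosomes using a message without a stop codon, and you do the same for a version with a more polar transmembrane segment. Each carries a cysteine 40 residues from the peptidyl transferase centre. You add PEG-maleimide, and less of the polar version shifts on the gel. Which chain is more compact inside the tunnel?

Many of you will pick the polar one, since less label sounds like deeper burial. But at forty residues, both cysteines are probably outside. Out there, each construct has its own maximum labelling, and a stretched chain can have the lower maximum. You could have the answer exactly backwards.

So ask how much chain the tunnel hides. An extended residue spans about 3.5 ångströms and a helical one about 1.5, so compact chains hide more residues. Walk the cysteine inward, five residues at a time, from forty-five to twenty, and keep going if you have not seen both a plateau and a floor. Label everything alike, subtract background, and take the shifted share of each lane. Now divide by that construct's own plateau. Where does the ratio pass one half? The construct whose crossing lies farther out is the more compact.

The evidence here comes from a single bacterial peptide, so run compact and extended standards on your rabbit ribosomes. And remember that showing compaction does not prove a helix.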